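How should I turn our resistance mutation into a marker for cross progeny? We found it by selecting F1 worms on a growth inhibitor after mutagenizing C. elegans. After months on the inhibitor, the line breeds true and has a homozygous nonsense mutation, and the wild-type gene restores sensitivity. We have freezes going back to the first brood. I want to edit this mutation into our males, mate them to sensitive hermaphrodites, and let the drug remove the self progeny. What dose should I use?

There may be no useful dose, because your cross progeny will be heterozygous and this allele looks recessive. Recreate it and test one copy at the screening dose first.

If that fails, your founder may have carried two interacting recessive loss-of-function alleles. Months of selection could fix yours, sufficient when homozygous, while purging a lethal or sterile partner. Neither true breeding nor rescue excludes this, though its frequency is unknown. Sequence the first-brood freeze against the parent, keeping heterozygous and low-fraction calls, including in essential genes. Compare double with single heterozygotes before building any marker.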